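# Akt pulldowns reveal a change in TSC composition that subunit pulldowns miss

To test by co-immunoprecipitation whether a kinase-associated complex changes composition, the natural approach is to pull down one subunit and blot for the others. For Akt and the TSC complex, this can miss a real difference. In Jurkat cells, knocking out the Akt-binding protein CBAP raises TSC1 in pan-Akt pulldowns, while TSC1, TSC2 and TBC1D7 pulldowns show no change.

CBAP knockdown also raises Akt-bound TSC1 in CCRF-CEM cells, but knockout doesn't raise it in serum-starved HeLa cells. In HeLa and NIH3T3 cells, insulin lowers Akt-bound TSC1 while Akt-bound TSC2 holds steady. In HeLa cells, expect a fall of about half, which disappears without CBAP. CBAP competes with TSC1 for the isolated TSC1-binding domain of TSC2.

Only a minor fraction of TSC comes down with Akt. The likely but unproven explanation for the missed change is that unchanged complexes swamp this small pool in subunit pulldowns.

1. Pull down the kinase with an antibody against the total protein, here pan-Akt. Run an IgG control and, when material allows, a subunit pulldown alongside.
2. Lyse in a buffer that preserves the interaction. For Akt, 1% Triton X-100 with 1% deoxycholate works. For insulin experiments, starve cells for 24 hours, then give 1 μM insulin for 15 minutes.
3. Blot the eluate for Akt, TSC2 and TSC1. A changed TSC1/TSC2 ratio with steady TSC2/Akt shows altered composition of the recovered pool. If both subunits fall together, report reduced binding.
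4. To measure that pool's GAP activity toward Rheb, assay the Akt pulldown itself. Starting from 5 mg of lysate works, and TSC2-knockout cells provide a background control.

Don't assume that a changed ratio means Akt strips TSC1 from complexes, since Akt could instead be capturing TSC2 that already lacks it. Before calling it remodeling, test a kinase inhibitor and look for TSC1 release from preformed complexes.

The advantage over subunit baits is known for CBAP loss in Jurkat cells. It isn't established for insulin or for other kinases and complexes, but the kinase is still the bait to start with. A subunit remains the right bait when your question concerns the whole cellular pool, or when the kinase binds too briefly to be recovered.

When you want to know whether kinase-bound complexes change, pull down the kinase, even if subunit pulldowns have shown nothing.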